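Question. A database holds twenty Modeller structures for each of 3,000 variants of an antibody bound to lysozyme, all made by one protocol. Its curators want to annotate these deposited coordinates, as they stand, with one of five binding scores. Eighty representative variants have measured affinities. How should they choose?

Model answer. All the inputs share one origin, so repeats cannot show whether a verdict would survive a different one. In evolutionary genetics, similarly, support for interbreeding can hold across small sets of species and disappear in a larger set. With antibody models, a score can look poor on one builder's structures and good on another's.

That misleads only when the verdict is extended beyond the builder tested. Here the score will be applied to the deposited Modeller structures themselves. A benchmark measures builder and score together, and that combination is exactly what the curators need to assess.

They should therefore use the existing models. Average each score over each variant's twenty structures, correlate with RT ln Kd, compare scores by bootstrapping over variants, and confirm the choice on a held-out subset.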